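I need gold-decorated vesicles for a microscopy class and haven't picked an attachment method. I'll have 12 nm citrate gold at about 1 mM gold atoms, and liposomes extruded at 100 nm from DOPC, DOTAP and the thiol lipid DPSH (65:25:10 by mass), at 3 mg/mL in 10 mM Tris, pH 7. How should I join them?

Whenever two colloids must bond in dilute buffer, I check their signs, because matching charges can prevent the contact that bonding needs. With only DOPC and DPSH, the thiol lipid's phosphate leaves the membrane negative, and citrate gold stays free unless the vesicles are first made positive.

Yours, however, are already a quarter DOTAP, a cationic lipid, which puts them near +38 mV. They will attract the gold, so ordinary mixing is the right method.

Add 100 µL of liposomes to 220 µL of stirring colloid, and stir for two hours at room temperature. Vary the ratio to find the heaviest loading that doesn't aggregate. In light scattering, a good batch has a Z-average about 15–45 nm above the bare vesicles and no separate gold peak.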